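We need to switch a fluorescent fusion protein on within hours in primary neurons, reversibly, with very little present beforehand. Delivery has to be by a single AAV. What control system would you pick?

I'd fuse it to an E. coli DHFR destabilizing domain and switch it on with trimethoprim (TMP). The protein is continually degraded until TMP stabilizes it, so it appears within hours and needs no transactivator. The domain adds only about 0.5 kb.

1. Use human synapsin to drive the fusion, keeping the genome under about 4.7 kb including ITRs. Choose the domain variant made for your terminus and a fast-maturing fluorophore such as mNeonGreen.
2. Transduce around days 4 to 7 in vitro, trying 10,000 to 100,000 genomes per cell, and wait at least a week. Use the lowest workable dose, since overexpression causes leak.
3. Start with 1 µM TMP, testing 0.1 to 10 µM. Expect signal within roughly 2 to 6 hours, rising for about a day.
4. Reverse with several washes in conditioned medium, saved beforehand because neurons tolerate fresh medium poorly. Allow up to a day or so and measure the decay.

Check baseline by western blot and confirm that the tagged protein still functions. If it leaks, drop WPRE or put a domain at each end.

FKBP with Shield-1 is a costlier alternative if DHFR destabilizes your fusion poorly. For secreted proteins or those intolerant of the tag, use all-in-one Tet-On, accepting less cargo space and slower reversal.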